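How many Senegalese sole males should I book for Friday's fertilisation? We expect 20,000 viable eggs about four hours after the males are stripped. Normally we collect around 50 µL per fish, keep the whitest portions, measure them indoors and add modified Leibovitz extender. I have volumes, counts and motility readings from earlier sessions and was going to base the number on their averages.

The number depends on how many sperm can still swim when the eggs arrive, so change the collection first. Even white sole milt usually contains urine, and the undiluted trip indoors reduces both motility and survival in storage. Your averages reflect those losses and the sperm you discarded.

1. Start each syringe with 200 µL of extender at its tip, or less for poor producers. Strip gently and draw everything directly into it, including watery drops.
2. Mix, find the milt volume by subtraction, make the extender up to four times that volume and keep it at 4°C.
3. Just before use, measure concentration and seawater-activated motility. Available motile sperm equals diluted volume × diluted concentration × motile fraction.
4. Allow roughly 1,600 motile sperm per viable egg, or 32 million for your batch. That ratio rests on limited evidence with fresh gametes, so add a margin and check fertilisation in an egg subsample.

For booking, divide 32 million by your previous motile yield per male, then add reserves for storage losses. Strip as close to egg collection as possible, and let Friday's counts decide when you have enough.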